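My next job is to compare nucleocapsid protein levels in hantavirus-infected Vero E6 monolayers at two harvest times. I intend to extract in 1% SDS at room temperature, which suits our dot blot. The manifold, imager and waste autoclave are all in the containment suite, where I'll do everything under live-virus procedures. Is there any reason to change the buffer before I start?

Unheated SDS can leave these monolayers infectious, however harsh it is and however well it works on free virus. That matters when a lysate is going to be treated as safe. If mine had to leave unheated, I'd start with 30 minutes in 0.5% NP-40 substitute, which leaves no detectable virus in such monolayers, and obtain validation on infected cells and approval first.

But these samples stay in the suite and are handled as infectious through to disposal. Nothing depends on the buffer killing the virus. I'll use SDS as planned.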